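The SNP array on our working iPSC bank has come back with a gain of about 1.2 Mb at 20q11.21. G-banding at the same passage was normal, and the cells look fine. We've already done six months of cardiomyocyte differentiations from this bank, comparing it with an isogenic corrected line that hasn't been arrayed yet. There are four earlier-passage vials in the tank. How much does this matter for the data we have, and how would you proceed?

It matters enough to pause new comparisons, but your data aren't necessarily lost. This is a well-known culture-acquired gain that usually includes BCL2L1, giving cells a survival advantage. It is too small for G-banding and the cells typically look normal, so neither observation argues against it.

The main concern is that your lines may differ by more than the correction. The gain is best documented to impair neuroectoderm differentiation, and its effects on cardiomyocytes are less clear. I'd be most cautious about apoptosis, stress responses, drug toxicity and differentiation yield. A large phenotype closely tied to your gene's function is more likely to hold, but still needs confirming.

I'd proceed in this order:

- Array the corrected line now, at a passage representative of your experiments. Single-cell cloning favours this gain, so it may well carry it too.
- Ask the provider to confirm that BCL2L1 is included and estimate the mosaic fraction.
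- Test any stored DNA or pellets by BCL2L1 copy number ddPCR to establish which experiments were affected.
- Thaw one early vial, keeping the other three in reserve. Expand minimally, test and rebank. Arrays can miss mosaicism below roughly 10 to 20%, so add interphase FISH or retest after five passages.

If both lines carry the same gain at similar levels, the comparison is more defensible, although you should report it. If only one does, genotype and gain are confounded, and the existing data can't separate them. Either way, I'd repeat the key experiments with a clean pair over at least three independent differentiations.

Should the early vial be mosaic, subclone it and screen for two or three normal clones. If it is uniformly affected, go back to the original source or another clone, and redo the correction if necessary. Afterwards, screen each new bank and about every ten passages, since this variant can take over quickly.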